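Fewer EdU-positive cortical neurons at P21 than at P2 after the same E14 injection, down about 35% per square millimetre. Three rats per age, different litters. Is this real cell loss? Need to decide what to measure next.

Most likely it's dilution by growth. The cortex expands considerably between P2 and P21 as neurons enlarge and dendrites, glia and vessels fill the space between them, so the same cells give a lower count per square millimetre. An increase of only about 54% in the tissue they occupy would explain your entire drop, and growth over that period can easily exceed that.

Measure total EdU-positive neurons per hemisphere, or in a region you can bound reliably at both ages. Ideally, use the optical fractionator on about ten evenly spaced sections with a random start, counting around 200 cells per animal. Alternatively, multiply cells per cubic millimetre by the Cavalieri volume from the same sections. Stable totals mean dilution, while lower totals suggest loss.

For a quick check on your existing images, express EdU cells as a fraction of all neurons across the full cortical depth. A steady fraction supports dilution, though it would miss death affecting all neurons equally. Avoid total DAPI as the denominator because glia multiply, and bear in mind that NeuN underlabels immature neurons at P2. Counting per millimetre of pia corrects for thickening but misses sideways growth.

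Some real loss is the next possibility, since cortical apoptosis peaks in the first postnatal week and E14 labels early-born subplate and deep-layer neurons. Score the subplate separately from layers 5 and 6. If totals fall, stain for cleaved caspase-3 with EdU at about P4 to P7, expecting few positives because dying cells clear quickly.

Litter differences could also contribute, as half a day's difference in embryonic age changes which cells are labelled. If each age came from one litter, you effectively have one replicate per age. Next time, inject at least four dams and take littermates at both P2 and P21, comparing within litters. Neurons don't dilute EdU after their last division, but check that staining reaches the middle of the P21 sections before you count.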